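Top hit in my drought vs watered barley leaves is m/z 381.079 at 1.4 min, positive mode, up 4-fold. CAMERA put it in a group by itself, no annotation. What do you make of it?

It is most likely the potassium adduct of a disaccharide, probably sucrose, with [M+K]+ calculated at 381.0794. Early elution fits if this is reversed phase, and sugars commonly accumulate in droughted barley. CAMERA needs a partner ion to assign an adduct, so a lone feature stays unannotated.

I would check it in this order:

1. Extract 365.105 (sodium adduct) and 360.150 (ammonium adduct) from the raw data and look for coelution. The protonated ion at 343.123 is often absent. If partners are there but missing from your peak table, try centWave with prefilter = c(0, 0), since the default can drop weak adducts, at least on TripleTOF data. If they were picked but grouped apart, lower the groupCorr cutoff.
2. Look for the potassium-41 isotope peak at 383.078. It adds about 7% of the main peak's height, making M+2 much larger than for a plain sugar.
3. Run a sucrose standard and spike an extract. C18 barely separates disaccharides, so naming the isomer takes HILIC or GC-MS.

Treat the 4-fold change as provisional. Salts elute here too, and drought can alter leaf potassium, so the adduct may rise more than the sugar does. See whether the other adducts agree, or check 341.109 and 387.114 in negative mode. An enzymatic sucrose assay would settle the amount.

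If you normalized to fresh weight, correct to dry weight, because water loss alone inflates concentrations in droughted leaves.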